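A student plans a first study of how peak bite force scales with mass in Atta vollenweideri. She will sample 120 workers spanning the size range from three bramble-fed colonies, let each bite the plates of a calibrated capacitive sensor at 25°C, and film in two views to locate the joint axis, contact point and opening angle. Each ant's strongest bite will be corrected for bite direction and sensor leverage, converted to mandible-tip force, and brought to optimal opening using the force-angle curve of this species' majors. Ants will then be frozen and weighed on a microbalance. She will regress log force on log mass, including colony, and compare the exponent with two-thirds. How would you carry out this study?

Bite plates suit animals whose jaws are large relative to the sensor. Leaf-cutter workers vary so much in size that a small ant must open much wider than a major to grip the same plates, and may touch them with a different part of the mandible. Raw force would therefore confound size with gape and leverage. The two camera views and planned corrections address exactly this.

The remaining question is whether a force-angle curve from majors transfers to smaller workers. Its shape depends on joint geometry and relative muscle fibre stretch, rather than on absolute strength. Transferring it therefore assumes that fibres reach their best length at the same opening in every worker. That is a form of geometric similarity, the very thing under test, and head proportions in leaf-cutters do change with size. If the optimum shifts, the correction error varies with mass and enters the exponent directly. Should small workers peak at wider openings, they might already be near their best on these plates, yet the majors' curve would inflate their forces and flatten the slope. The correction could even run the wrong way. With one plate spacing, angle and mass are too closely tied for her data to expose this.

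She should keep the filming and geometric corrections, but vary plate spacing within each of about five size classes, using four or five gapes in random order that bracket the peak. She should then estimate each class's force-angle curve and optimum, correct each ant with her own class's curve, and only then compare the exponent with two-thirds.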